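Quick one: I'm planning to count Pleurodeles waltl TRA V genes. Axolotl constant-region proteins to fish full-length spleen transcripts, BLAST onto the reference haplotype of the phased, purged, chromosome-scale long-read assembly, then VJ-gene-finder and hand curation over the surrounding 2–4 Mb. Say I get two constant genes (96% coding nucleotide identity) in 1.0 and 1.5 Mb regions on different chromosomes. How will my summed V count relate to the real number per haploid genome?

Your constant-region hits anchor the search, and VJ-gene-finder then recognises V segments in the surrounding DNA by their conserved sequence features and recombination signals. Because you are counting genomic segments on one haplotype, expression level doesn't bias the tally, and each gene should appear once, provided that the two regions really are separate loci.

The natural question is whether they could be two alleles of one locus that the assembler placed separately. That would inflate the sum up to roughly twofold, but it fits your case poorly. Alleles of a constant gene usually differ by around 1% or less in coding sequence, so 4% looks much more like paralogues. Retained haplotigs also tend to end up as unplaced scaffolds or beside their counterparts. Here, a megabase-sized allelic copy would have had to survive both phasing and purging, and then be scaffolded into the wrong chromosome despite its linkage to the right one. I would treat these as two real loci.

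Your summed V count should therefore be a good estimate of the number per haploid genome, with no need to halve it or merge similar genes between the regions. Spans of 1.0 and 1.5 Mb can be covered by a 2–4 Mb search with flanking sequence to spare, and long reads generally resolve V arrays of that size well.

Report the count for each locus as well as the total, separating functional genes, ORFs and pseudogenes during curation. Since TRD normally lies within TRA and some V segments serve both chains, say whether your figure includes those. The result describes this reference haplotype, and other animals may differ modestly through ordinary copy-number variation.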